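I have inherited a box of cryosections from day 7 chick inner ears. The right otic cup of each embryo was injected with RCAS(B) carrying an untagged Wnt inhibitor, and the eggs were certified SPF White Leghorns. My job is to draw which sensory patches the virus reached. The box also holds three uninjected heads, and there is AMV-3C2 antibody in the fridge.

What would a 3C2-positive patch tell me? It would show p19 Gag, which many SPF embryos make from their own proviruses, sometimes in columns just two or three cells across or long. I could mistake those for clones. The three uninjected heads cannot settle it, since siblings differ, and a blank left ear would not exclude a local patch on the right.

I need something only the vector has. Its envelope is subgroup B, whereas the endogenous loci are E. I will look for chicken antiserum specific to B, apply it overnight at 4°C, and follow with fluorescent anti-chicken IgY. I have no trusted dilution, so I will titrate on known infected and uninjected sections. One slide gets secondary alone, in case it binds embryonic IgY. Any uninjected tissue with Gag is my best control, because it ought to lack envelope signal.

Failing that, I will hybridize a probe to the B-specific parts of gp85. My drawings will follow the envelope, and I will check inhibitor expression separately.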